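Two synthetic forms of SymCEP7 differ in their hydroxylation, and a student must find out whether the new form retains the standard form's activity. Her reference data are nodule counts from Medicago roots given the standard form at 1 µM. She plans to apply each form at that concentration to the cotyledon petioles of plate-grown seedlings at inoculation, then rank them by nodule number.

What should she expect from the standard form?

She should expect fewer, later nodules than with water. On petioles it promotes at 10 pM to 10 nM, appears neutral at 100 nM, and inhibits at the root dose.

Why could her ranking be backwards?

An inactive form would match water and so outscore the active, overdosed standard.

What should she do instead?

She should test both forms in tenfold steps from 1 pM to 1 µM, comparing each dose with water. The standard at 10 nM is her positive control, while the new form's window must be measured.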